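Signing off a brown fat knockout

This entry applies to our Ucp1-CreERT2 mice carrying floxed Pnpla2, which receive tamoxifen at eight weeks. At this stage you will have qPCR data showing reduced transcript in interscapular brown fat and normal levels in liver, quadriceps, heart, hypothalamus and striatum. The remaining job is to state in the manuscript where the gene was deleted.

Neither brain sample tests the choroid plexus, where this driver can recombine in a small fraction of cells.

1. Survey an identically induced Rosa26-tdTomato cross before choosing PCR tissues, including sections through intact ventricles. Even long organ lists miss unexpected structures.
2. Dissect fluorescent sites separately and test for recombined Pnpla2, because reporters can recombine more easily than your allele.
3. Name the choroid plexus in the manuscript, say whether you examined it, and claim specificity only among tested tissues. The plexus evidence is thin and qualitative, so describe it as reporter recombination, without implying gene loss.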